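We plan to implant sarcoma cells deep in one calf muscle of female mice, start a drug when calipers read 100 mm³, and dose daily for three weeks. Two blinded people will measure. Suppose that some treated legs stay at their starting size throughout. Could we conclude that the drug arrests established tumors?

Your reading spans more than the thing you want to measure. Whenever a total includes bystanders, it exaggerates the target, especially a scarce one. Gland RNA sequencing shows a similar pattern: for unknown reasons, reads can pile up in a transcript's noncoding tail, making a barely produced peptide look abundant.

Here the jaws also enclose muscle, so I suspect that some "arrested" tumors would never have been established.

In the mouse cheek, 100 mm³ by calipers often means almost no tumor, however blinded or duplicated the reading. For the calf, check by measuring tumor-free legs blind and imaging some implanted ones at enrollment size. Until then, enroll on imaged volume, or randomize on a fixed day and compare later absolute volumes, without fold-change.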